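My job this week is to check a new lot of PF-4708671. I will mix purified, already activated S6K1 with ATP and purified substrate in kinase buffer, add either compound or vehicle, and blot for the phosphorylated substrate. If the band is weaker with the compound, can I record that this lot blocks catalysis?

I would hesitate if I were using the drug to imitate stress in cells. It raises Thr389 phosphorylation and lowers tubulin acetylation in unstressed PC3 cells, opposite to sulforaphane in mouse fibroblasts, although both reduce phospho-S6. There I'd need a direct comparison with the stressor, and couldn't assume that non-catalytic functions were spared.

My tube, however, holds just one enzyme, and substrate phosphorylation measures its catalysis directly. I'll match enzyme, substrate and incubation time across the reactions, and record a weaker band as blocked catalysis.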